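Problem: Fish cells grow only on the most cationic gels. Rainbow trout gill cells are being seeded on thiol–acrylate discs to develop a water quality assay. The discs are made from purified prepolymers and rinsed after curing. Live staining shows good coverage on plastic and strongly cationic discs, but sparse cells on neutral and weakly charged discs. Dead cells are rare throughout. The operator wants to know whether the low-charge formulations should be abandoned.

Cell counts on a gel reflect both the network and whatever processing has left inside it. Even gels made from purified ingredients can suppress colonization after a brief rinse, probably through free polymer or solvent. High charge can offset this, so discarding the sparse formulations may mean discarding gels that would carry several to ten times more cells once cleaned. Dead staining misses the problem because unattached cells are washed off.

Run the following check before changing the recipe.

1. Allocate discs of every formulation, including neutral, to rinsing alone, ethanol alone, or dialysis plus ethanol. Plan for a single seeding date.
2. Dialyze the cured discs for several days, using a large excess of fresh water each day. The minimum time is unknown, so increase it until neutral counts level off.
3. Treat the two ethanol groups with 70% ethanol for one hour.
4. Give all discs three sterile PBS washes and one hour in medium at 37°C. Cool them to the trout cells' culture temperature before seeding.
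5. Seed discs and plastic controls. Take an attachment count after a few hours. Measure live density, spread area and circularity (4π × area/perimeter²) at days 3 and 7.
6. Find the cationic-to-neutral density ratio in each group, and use two-way ANOVA on biological replicates to test whether charge interacts with purification.
7. Verify stiffness and swelling in PBS, as prolonged soaking can hydrolyze ester crosslinks.

Keep the neutral formulation if its recovery brings the ratio near one and its cells spread adequately. Improvement with ethanol alone suggests that disinfection contributes to the cleaning. If neutral discs stay bare after extended dialysis, the cells may need charge or adhesive motifs, particularly without serum. The remedy rests on limited mammalian evidence and its mechanism is unconfirmed, so the rinsed controls are essential for fish cells.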